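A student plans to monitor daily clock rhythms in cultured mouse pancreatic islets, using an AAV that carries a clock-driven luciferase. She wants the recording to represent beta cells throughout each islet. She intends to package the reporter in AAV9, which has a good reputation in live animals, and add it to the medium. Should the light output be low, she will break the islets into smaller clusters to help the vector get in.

**1. Would a faint signal show that the islets are too thick for the vector?**

No. A vector can reach cells and still fail to transduce them. In human stem-cell-derived kidney organoids, AAV6 in the medium gives broad fluorescence by 72 hours, while the same dose of AAV2 gives little and AAV9 gives nothing visible. The gap persists in monolayers grown from those organoids, so penetration alone cannot account for it. If that gap comes from the receptors each capsid uses, islet cells could have quite different preferences. AAV6 is therefore a candidate for her to test. Breaking up the islets first could cost weeks and leave her with a vector that fails on exposed cells.

**2. What should she do before ordering the clock reporter?**

She should obtain small amounts of AAV6 and AAV9 carrying the same constitutive GFP cassette, then estimate the number of cells per islet. A few intact islets of similar size receive each vector in the medium, and a few receive none. The dose must match, and 100,000 vector genomes per cell, which works for kidney organoids, is a reasonable first try. The volume of stock is the cell number multiplied by that dose and divided by the titre. She should image all groups with identical settings at 72 hours and about a week, checking islet health each time.

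**3. What result should settle her order?**

She needs labelled beta cells, and a glowing islet does not prove that they, or the core, are labelled. She should section the islets, co-stain for insulin and count GFP-positive beta cells at the edge and centre. If AAV6 clearly labels more of them without harm, she should package a small lot of the clock reporter in AAV6, confirm that it gives measurable rhythms, and then order the full batch.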